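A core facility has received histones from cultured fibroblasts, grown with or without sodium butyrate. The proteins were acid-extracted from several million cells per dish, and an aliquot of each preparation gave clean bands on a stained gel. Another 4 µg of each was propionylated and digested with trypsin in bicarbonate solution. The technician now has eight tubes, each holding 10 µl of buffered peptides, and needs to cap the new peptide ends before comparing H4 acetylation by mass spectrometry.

Each peak in such an experiment begins with a trypsin cut, which exposes a free N-terminal amine. Phenyl isocyanate (PIC) caps that amine and adds 119.0371 Da. If a fraction f reacts, the remaining 1 − f appears at a different mass and contributes nothing to the labeled peak. The recipe therefore needs to bring f close to one.

Peptides extracted from a gel fall appreciably short under the standard conditions, and they call for 5% PIC and 90 minutes. Here, however, the gel served only to inspect a separate aliquot. The peptides being measured were digested in clean solution, so the standard recipe is appropriate.

Confirm that the pH is about 8.5. In a fume hood, add 3 µl of fresh 1% (v/v) PIC in acetonitrile to each tube, giving approximately 92 × 1 × 3 ÷ 13, or 21 mM. Incubate for 60 minutes at 37 °C. Then acidify, dilute the acetonitrile, desalt, and compare H4 acetylation as planned.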